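The chemicals that ready soft material for measurement can also remodel it. Stain Russian sturgeon sperm with Diff-Quik and the heads swell, despite fixation, by an unknown mechanism. Shorten the staining and you can barely see the tails. To measure both properly, you need a different stain.

Or fix a fruit fly's brain. Certain clock neurons keep their overall shape but lose their thinnest protrusions, probably because these are poorly stabilised, so you must count them unfixed. Each preparation serves one part of a specimen and fails another.

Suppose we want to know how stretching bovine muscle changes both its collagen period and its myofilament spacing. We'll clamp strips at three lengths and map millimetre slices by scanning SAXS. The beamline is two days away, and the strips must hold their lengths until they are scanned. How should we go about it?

Again we want two structures from one specimen, and whatever preserves it may distort them differently. Our lattice, like the sperm head, can change size. Our collagen signal, like the protrusions, can disappear. We could mistake shrinkage for an effect of stretch and lose the other measurement altogether.

Which treatment does what? You have to look that up, because mechanical strength won't tell you, and nor will a trial in ethanol alone. With Technovit 9100 resin, collagen's peaks can vanish, for no established reason, while the delicate lattice gives both its peaks at about 1.4 times native q. Freezing and thawing weakens the muscle peaks. Formalin alone keeps both sets near native.

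So fix the clamped strips in formalin and scan them wet. Since the evidence is thin, check against unprocessed tissue first. Start the muscle fits near 0.17 and 0.30 nm⁻¹, allowing for stretch, and fit collagen's fifth and sixth orders.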